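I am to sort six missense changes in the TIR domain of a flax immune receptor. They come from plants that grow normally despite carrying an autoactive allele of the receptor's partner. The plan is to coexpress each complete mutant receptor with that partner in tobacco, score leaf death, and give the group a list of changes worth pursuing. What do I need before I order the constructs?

A quick list could discard a good candidate just because it still kills the leaf. I have Arabidopsis RPS4 in mind. Its A38V and L101F substitutions come from suppressed slh1 plants and support tobacco death in the complete receptor with RRS1, yet both abolish death triggered by the TIR domain alone. The benefit of testing the domain separately is unproven for flax, but it is the place to start.

First I need a GFP-tagged TIR fragment comparable to RPS4 residues 1–250, and I must check that the wild-type version kills without a partner. If it doesn't, I will use the full-length pair alone. If it does, all six changes go into both formats, beside wild type and a known neutral change if we have one. I will immunoblot at two days and score death at three.

A fragment that accumulates normally but fails to kill has lost its autoactivity. Whether that change explains the healthy flax is a question for genetics. Provided any neutral control still kills, I will keep every change that fails in either format on the list.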